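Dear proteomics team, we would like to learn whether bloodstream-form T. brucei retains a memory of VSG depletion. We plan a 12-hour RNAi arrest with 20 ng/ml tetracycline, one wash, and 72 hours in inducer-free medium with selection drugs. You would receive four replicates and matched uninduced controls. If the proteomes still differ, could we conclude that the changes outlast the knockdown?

Dear colleagues,

Any claim of memory depends on the stimulus having ended when it was withdrawn. Where more is given than the response requires, the portion left after rinsing may sustain that response, and an ongoing effect then resembles a remembered one.

Although 20 ng/ml sounds cautious, it is tenfold more than this arrest takes. Residual tetracycline could prolong RNAi, so we might be measuring current or very recent depletion and calling it memory. We don't know that this happens at your dose, but the proteomes alone wouldn't exclude it.

Please prepare the samples with a minimal dose of doxycycline. Its tighter binding to the repressor makes it seem a poor choice, yet 300 pg/ml gives full VSG arrest and permits recovery. The equivalent tetracycline dose, around 2 ng/ml, is reported to be less consistent. Those figures come from one line, so titrate yours from 0.03 to 3 ng/ml in tetracycline-free serum, and keep the lowest dose that always matches full induction. Then follow VSG mRNA after washing, and confirm that it has returned to normal before you harvest.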